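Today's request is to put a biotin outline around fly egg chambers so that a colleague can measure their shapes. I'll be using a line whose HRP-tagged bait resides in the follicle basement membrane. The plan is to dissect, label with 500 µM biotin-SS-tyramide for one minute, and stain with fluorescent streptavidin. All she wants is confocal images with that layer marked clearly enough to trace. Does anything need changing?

I'd be wary of this recipe if the bait were apical or lateral and we wanted its neighbours. In follicle cells it labels mainly the basement membrane, micrometres from those baits, and I would cut the substrate or the reaction time to bring the signal back.

This bait, though, lives in the basement membrane, and that layer is exactly what she wants to see. Standard conditions mark it. They wouldn't demonstrate that a labelled protein lies within nanometres of the bait, but tracing an outline makes no such claim. I can't see anything that a titration would add to her measurements.

I'll include chambers without enzyme and chambers without substrate, as I would for any staining of this kind, to check the background. I'll also set the detector below saturation so that the edge stays easy to trace, and take stacks through each chamber's widest plane.

The protocol stays at 500 µM with one minute of peroxide, followed by quenching, fixation and streptavidin staining.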